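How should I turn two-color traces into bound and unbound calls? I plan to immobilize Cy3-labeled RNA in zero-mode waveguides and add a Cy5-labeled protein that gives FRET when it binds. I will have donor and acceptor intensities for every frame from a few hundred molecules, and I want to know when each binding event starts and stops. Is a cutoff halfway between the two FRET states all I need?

Above all, require the donor to drop before you call anything bound. In some waveguide traces the acceptor rises or wanders while the donor stays flat. That inflates FRET efficiency, A/(A + D), where A and D are the acceptor and donor intensities, so a midpoint cutoff can count a large excursion as binding. Binding within FRET range moves both channels, in opposite directions.

1. Plot both channels and flag traces in which the acceptor moves alone.
2. Remove donor blinks and bleaching, where the donor falls to background. These drops could pass for binding in the calculation below.
3. For each flagged trace, estimate D0, the donor intensity without FRET. Try the median of the upper donor plateau.
4. Compute M(t) = A(t) × [D(t) − D0]² for every frame. With no donor change, the squared term stays near zero. With binding, both factors are large.
5. Choose one threshold per trace and call frames above it bound. Read the bound level of M where stray signal is weakest, since that signal raises it. Start at one eighth to one quarter of this level, the calculated value for a half-occupied frame, provided that clears the noise.
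6. Overlay the calls on the intensities and confirm opposing steps at both ends of each event.

This allows automatic scoring even with very strong stray signal. It is known to work for E. coli S15 on ribosomal RNA, with a stable donor and bound FRET near one half, but it hasn't been shown to be more accurate than adjusting the cutoff by hand.

For a different system, score traces both ways, including the waviest, and include a donor-labeled nonbinding mutant with labeled protein at your working concentration. If M finds events in the mutant, revisit blinking, D0 and the threshold. Keep the cutoff if the methods agree, and use M if the cutoff's calls lack donor drops.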